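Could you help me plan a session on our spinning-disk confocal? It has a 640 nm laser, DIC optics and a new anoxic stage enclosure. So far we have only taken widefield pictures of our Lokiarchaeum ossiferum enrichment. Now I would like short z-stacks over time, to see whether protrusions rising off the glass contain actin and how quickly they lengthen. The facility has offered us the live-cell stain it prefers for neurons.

Bring original SPY650-FastAct, because success in neurons does not predict labelling of Asgard actin. Its relatives FastAct_X and SiR-actin barely stain this organism. Add it to the culture at 1:1,000, seal anaerobically and wait at least three hours. Use the lowest laser power that reveals protrusions.

Those stacks will locate actin, but the dye roughly halves protrusion growth speed. Take your elongation rates from DIC movies of an unstained portion of the same culture. The size of the slowdown is uncertain, so report your own stained-to-unstained speed ratio too.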